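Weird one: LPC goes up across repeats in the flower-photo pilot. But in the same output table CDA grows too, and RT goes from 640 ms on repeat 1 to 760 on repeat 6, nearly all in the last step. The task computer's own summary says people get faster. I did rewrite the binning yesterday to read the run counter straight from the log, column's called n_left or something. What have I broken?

You've almost certainly reversed the bins: n_left sounds like trials remaining, so it counts down. Your "repeat 6" is then the first presentation, and that last RT jump is the usual big gain after one exposure. Read backwards, LPC, CDA and RT all fall.

1. Print target ID and n_left for two runs. The counter should be highest when the target changes.
2. For six-trial runs, use 7 minus n_left if it counts from 6 to 1, or 6 minus n_left if it ends at 0. If run lengths vary, count up from each target change, before rejecting any trials.
3. Rebin and compare RTs with the task computer's summary. If they still disagree, compare trial labels against your old binning to look for an offset between log rows and triggers.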